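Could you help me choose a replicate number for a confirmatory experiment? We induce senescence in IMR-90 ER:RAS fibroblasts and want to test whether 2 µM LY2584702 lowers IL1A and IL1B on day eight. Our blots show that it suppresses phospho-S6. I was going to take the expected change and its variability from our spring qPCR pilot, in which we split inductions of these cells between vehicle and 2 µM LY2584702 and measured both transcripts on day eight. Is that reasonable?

Yes, use the pilot. Forecasts for this drug become too optimistic when they are borrowed from S6K depletion or mTOR inhibition, with loss of phospho-S6 taken as a promise of the same cytokine response. Your estimate comes from the same compound, dose, cells and transcripts, so an ordinary power calculation applies.

1. For each gene, subtract the vehicle ΔCt from the drug ΔCt within each pilot induction. Call the mean of these differences δ and their standard deviation s.

2. Calculate 9.5(s/δ)² + 3 and round up. This gives the approximate number of pairs for 80% power at a two-sided α of 0.025 per gene. If s were equal to δ, for example, you would need 13.

3. Take the larger of the two answers and run that many new, independent inductions, splitting each as before.

Pilot estimates are imprecise, so leave some margin if you can. Keep your dosing schedule and controls unchanged, analyze each gene with a paired t test, and report the fold changes with confidence intervals.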